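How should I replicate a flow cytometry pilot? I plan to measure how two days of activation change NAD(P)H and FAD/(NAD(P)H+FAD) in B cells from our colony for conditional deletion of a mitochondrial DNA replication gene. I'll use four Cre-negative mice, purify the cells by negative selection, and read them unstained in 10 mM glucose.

Antibody spillover is the usual worry, but your cells carry no dyes.

The colony made me pause, since a lasting defect can change what an indirect signal means, probably because cells adjust to it. Activated B cells with impaired mitochondrial DNA replication can keep near-resting NAD(P)H and show a higher ratio while respiring less. Labs differ on this, so check it with oligomycin whenever you study such mutants.

That reversal needs a defect, however, and without Cre the gene stays intact. Use an ordinary paired design, expecting activation to raise NAD(P)H. Split each spleen into resting and activated cultures, acquire at one temperature, and calculate ratios from median intensities. Analyse the four within-mouse differences, counting mice rather than tubes as replicates.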